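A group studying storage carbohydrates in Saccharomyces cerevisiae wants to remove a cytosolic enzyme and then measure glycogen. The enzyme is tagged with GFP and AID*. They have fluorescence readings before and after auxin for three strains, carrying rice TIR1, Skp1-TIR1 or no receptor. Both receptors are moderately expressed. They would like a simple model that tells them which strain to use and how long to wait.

Fluorescence reflects a balance between synthesis and removal, and a receptor can add to removal even without auxin. Let s be synthesis, k ordinary turnover plus dilution, and b the receptor's basal degradation rate. The background-subtracted baseline is proportional to s/(k + b), against s/k without a receptor. If s and k match between strains, then

leak = 1 − F(receptor)/F(no receptor) = b/(k + b).

Auxin adds a rate a, so F(t)/F(0) falls towards (k + b)/(k + b + a) with rate constant k + b + a. A receptor with smaller a and b therefore preserves the baseline but depletes slowly.

Nothing in this model says which receptor that is. Easier ligase assembly and experience in fission yeast suggest that tethering Skp1 raises both rates, yet in budding yeast it can lower both. Plain TIR1 acts faster but costs roughly a third of the baseline. The fusion costs little and needs about three hours in the cytosol.

The mechanism is unknown and the evidence is limited to reporters. Calculate leak for each strain, read the waiting time from its curve, and keep the least leaky one that meets your deadline.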